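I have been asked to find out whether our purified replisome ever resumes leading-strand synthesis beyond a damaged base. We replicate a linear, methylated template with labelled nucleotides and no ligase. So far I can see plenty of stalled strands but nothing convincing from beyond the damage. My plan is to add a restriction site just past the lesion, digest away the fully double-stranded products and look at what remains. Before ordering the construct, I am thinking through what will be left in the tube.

Re-priming leaves a single-stranded gap that escapes cutting, but lagging-strand daughters can also survive a cut 20 nucleotides past the lesion. Restart gaps can exceed 85 nucleotides, so I will stagger three different sites from about 20 to 85. Those distances rest on qualitative yeast evidence, so I will add the enzymes cumulatively and examine resistant full-length DNA on denaturing gels. I want the shortest window that removes Okazaki fragments while keeping stalled and restart strands, accepting that shorter gaps are lost. Testing for downstream duplex cannot help, because both daughters pass.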